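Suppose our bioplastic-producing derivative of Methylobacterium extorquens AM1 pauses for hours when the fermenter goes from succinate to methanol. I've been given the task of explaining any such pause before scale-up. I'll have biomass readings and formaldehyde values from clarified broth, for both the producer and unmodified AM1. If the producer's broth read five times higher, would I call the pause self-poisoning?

I couldn't, since broth only tells me what got out. In the related strain PA1, a lagging mutant can release that sort of excess while remaining viable and normal inside. Our producer is untested, so I need its own numbers. I'll bead-beat pellets from both strains near the start and middle of the pause, assay them beside the broth, and plate cells all the way through. If the producer accumulates formaldehyde and loses viability, I'll pursue toxicity. If broth and pellets disagree, I'll track both across the whole pause before proposing any fix.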